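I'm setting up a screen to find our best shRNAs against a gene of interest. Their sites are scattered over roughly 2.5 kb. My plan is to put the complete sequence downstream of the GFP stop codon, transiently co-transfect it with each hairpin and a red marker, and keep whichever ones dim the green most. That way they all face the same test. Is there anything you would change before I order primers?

Order primers for several inserts of around 400–650 bp instead. A 2.5 kb insert can make effective hairpins seem mediocre, and those binding farthest from GFP tend to suffer most, which distorts your ranking.

Give each piece its own reporter, inserted sense-strand forward just after the stop codon. Pair every hairpin with the piece containing its site, and compare the green-to-red ratio with that reporter's empty-vector value. Run a non-targeting control for each too. The best length isn't firmly established, so check your favourites against the endogenous RNA.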